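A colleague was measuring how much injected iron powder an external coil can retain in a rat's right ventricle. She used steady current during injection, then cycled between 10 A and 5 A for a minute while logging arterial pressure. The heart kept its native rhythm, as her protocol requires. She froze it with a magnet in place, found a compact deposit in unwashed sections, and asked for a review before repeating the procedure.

Her procedure suits its purpose, and she should repeat it unchanged. A current that never falls to zero is a problem when loose particles are meant to pace the heart, because they apparently need a long, field-free pause to loosen before striking the wall again. Her protocol calls for an undisturbed rhythm and measures retention, so keeping the powder pinned is useful. Adding pauses would only encourage washout. She can go on to quantify the deposits, keeping the dose, coil position and time to freezing the same between animals.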